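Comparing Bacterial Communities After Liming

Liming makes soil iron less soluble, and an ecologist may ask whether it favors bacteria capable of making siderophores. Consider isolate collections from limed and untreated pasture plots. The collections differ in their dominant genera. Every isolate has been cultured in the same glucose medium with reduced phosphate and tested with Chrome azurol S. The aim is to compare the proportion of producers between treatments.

Identical culture conditions do not guarantee equal chances of detection. Some capable bacteria test negative on glucose yet produce abundantly on succinate, while others behave in the opposite way. If liming changes which kinds are common, substrate preference can masquerade as a difference in the ability to make siderophores, or conceal a real one.

Before calculating proportions, culture both collections on glucose and succinate separately, without added iron, and preferably on one further substrate. Take readings after 3, 5, and 9 days. Phosphate also deserves a preliminary check, as a tenfold cut can more than halve output. Where the full 70 mM performs better, use it and assay fivefold water dilutions against similarly diluted medium. Keep low-phosphate cultures for signals too faint to survive dilution.

For each plot, divide the number of isolates positive in at least one condition by the number tested, after retrying poor growers in another medium. Compare these proportions between treatments. Report the results for each substrate as well, because they reveal whether the ecological conclusion depends on the medium.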